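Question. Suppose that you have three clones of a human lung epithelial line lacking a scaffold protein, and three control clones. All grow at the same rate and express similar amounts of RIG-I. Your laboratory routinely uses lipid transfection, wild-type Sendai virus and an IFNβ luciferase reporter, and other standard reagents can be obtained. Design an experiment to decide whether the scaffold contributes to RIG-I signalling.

Model answer. The routine tools would probe a defence pathway with an agent that also opposes it, and report only one of its outputs. Such a test can miss a partial contributor, possibly because the agent already suppresses the contributor's route in control cells. A large signal does not exclude this, since another route may supply it.

Here the agent is Sendai, with its C and V antagonists, and the output is the reporter. In mouse fibroblasts, this virus leaves TRAF6's contribution to interferon hidden, by an unresolved mechanism. For human epithelium that is only grounds for suspicion, but the error would be a false negative.

The design must therefore allow that wild-type Sendai may induce full interferon without a protein that does contribute. Compare it with established C- or V-deficient strains at one dose and time, and include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Measure secreted interferon and IL-6, NF-κB DNA binding and IRF3 dimerisation. Assess IRF7 too, through phosphorylation and, if the line makes them, IFNα transcripts over time. Test any defect by restoring the scaffold and repeating a stimulus that exposed it. Call the scaffold dispensable in this line only if all stimuli and branches give normal responses, noting that redundancy remains possible.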